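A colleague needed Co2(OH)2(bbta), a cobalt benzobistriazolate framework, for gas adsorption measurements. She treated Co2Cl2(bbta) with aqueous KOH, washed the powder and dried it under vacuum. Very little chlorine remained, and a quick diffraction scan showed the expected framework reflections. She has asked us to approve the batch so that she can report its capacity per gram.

Approving it now could attach too low a capacity to this material. KOH can generate significant Co(OH)2, probably by pulling cobalt off the linker, and that adds weight without adding pores. A mixture would pass both of her checks.

I recommend remaking it with plenty of weak base. She should soak the desolvated chloride framework in 1 M aqueous ammonia, 1 mL per mg, for 24 hours at room temperature, then filter and repeat twice with fresh solution. Hydroxide stays near 4 mM and is replaced as it reacts. Next come three days in water, changed daily, or longer if the liquid remains basic. After filtering and rinsing with methanol, she should activate the powder under vacuum at 160 °C for 12 hours and keep it under nitrogen.

The evidence against KOH is thin and laboratories have had mixed results, so she should check both batches. Co(OH)2 reflects near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Because diffraction misses amorphous material, she should also compare elemental analyses with the calculated 23.25% C and 27.11% N.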